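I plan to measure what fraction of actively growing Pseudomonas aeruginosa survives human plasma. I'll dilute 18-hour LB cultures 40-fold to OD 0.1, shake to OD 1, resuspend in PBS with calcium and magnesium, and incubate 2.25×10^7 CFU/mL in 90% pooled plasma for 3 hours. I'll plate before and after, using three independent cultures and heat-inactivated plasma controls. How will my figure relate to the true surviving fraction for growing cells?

Complement kills Pseudomonas by depositing on its surface and inserting membrane attack complexes that breach the envelope. The energy for that comes from the plasma proteins themselves, so the bacterium doesn't have to be dividing. Survival depends mainly on surface features such as O-antigen, exopolysaccharide and bound complement regulators.

That matters when I think about your starter culture. Going from OD 0.1 to 1 is only a little over three doublings, so could the survivors be overnight cells that never woke up? Most cells from an 18-hour culture resume growth in fresh LB. If, as a rough guess, 1% didn't, they would make up about 0.1% of your assay population. To dominate a small surviving tail, they would also have to be far more resistant than the rest. That is a natural worry with a beta-lactam, which needs growth to kill, but dormancy gives no equivalent shelter from three hours in 90% plasma. I wouldn't redesign the inoculum over it.

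So I expect your figure to be a fair estimate of survival for growing cells of that strain in that plasma pool. Divide the three-hour CFU by the starting CFU for each culture, and report the geometric mean and spread. The heat-inactivated controls should hold steady or grow, tying the loss to heat-labile activity, chiefly complement. Plate a wide dilution range, since 0.01% survival would leave about 2,250 CFU/mL.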